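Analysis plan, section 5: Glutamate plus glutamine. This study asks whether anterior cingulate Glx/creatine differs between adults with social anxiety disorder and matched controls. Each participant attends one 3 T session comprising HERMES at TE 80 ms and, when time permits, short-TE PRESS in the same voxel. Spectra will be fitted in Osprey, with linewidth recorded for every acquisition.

PRESS will provide the primary outcome. GABA difference-spectrum Glx will be exploratory. Sum-spectrum Glx will serve only as a sensitivity analysis because, although it uses all transients unsubtracted, its coefficient of variation is typically higher in adults and its values can reflect linewidth. Missing PRESS values will not be replaced with rescaled HERMES values, since neither estimate dependably preserves participants' PRESS ordering. As published findings conflict, we will calculate each measure's SD/mean and linewidth correlation, and each HERMES estimate's consistency intraclass correlation with PRESS, before unblinding. All comparisons will adjust for linewidth.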